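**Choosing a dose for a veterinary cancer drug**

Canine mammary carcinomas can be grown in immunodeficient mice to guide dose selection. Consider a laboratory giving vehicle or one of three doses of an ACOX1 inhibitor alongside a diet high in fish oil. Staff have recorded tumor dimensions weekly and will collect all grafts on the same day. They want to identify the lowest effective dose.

Doses should be ranked by viable cancer burden, because fluid and dead tissue may keep responding grafts large. Halve, drain and weigh each graft, then scan complete sections from at least three evenly spaced levels. Measure, blind, the area of pan-keratin-positive cells with intact nuclei outside necrosis. Divide by total tissue area, counting necrosis and stroma but omitting skin and holes. This fraction multiplied by drained weight estimates burden, and size becomes secondary. Hidden responses are unconfirmed in canine grafts, so check whether composition explains any disagreement between the two rankings.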